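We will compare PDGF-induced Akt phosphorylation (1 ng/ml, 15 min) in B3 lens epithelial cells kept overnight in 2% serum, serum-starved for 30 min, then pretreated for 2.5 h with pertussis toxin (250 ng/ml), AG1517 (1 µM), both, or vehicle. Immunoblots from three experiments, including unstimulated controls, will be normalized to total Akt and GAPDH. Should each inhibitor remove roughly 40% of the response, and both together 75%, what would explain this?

Pertussis toxin uncouples Gi/o proteins from their receptors, while AG1517 inhibits the EGF receptor kinase, so the informative comparison is between the single and combined treatments. If both acted on one linear pathway and each fully blocked its target, the combination would still remove about 40%. Independent fractional effects would remove 64%, and strictly additive contributions 80%. Your 75% fits largely separate contributions, although three blots are unlikely to distinguish those last two models.

Could the drugs simply be injuring starved cells? To explain the result, they would have to disable a large share of the signalling capacity within three hours. These are conventional doses, the serum withdrawal is brief, and pertussis toxin is usually tolerated overnight. Modest cell loss would also be corrected by normalizing to total Akt. With normal morphology and steady total Akt relative to GAPDH, toxicity is an unlikely explanation.

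Direct inhibition of the PDGF receptor by AG1517 could also mislead, but the compound strongly prefers the EGF receptor, and 1 µM is unlikely to remove 40% of the response that way. Either inhibitor might lower basal phospho-Akt, so calculate the PDGF-induced increment against unstimulated cells given the same pretreatment.

The likeliest explanation is that, at this low PDGF dose, full Akt activation depends on both Gi/o signalling and EGF receptor activity, acting through largely parallel routes that converge on PI3K and Akt. Plausible mechanisms are Gβγ stimulation of PI3K and transactivation of the EGF receptor, perhaps through ligand shedding or reactive oxygen species. The remaining 25% would fit direct PI3K recruitment by the PDGF receptor, or incomplete inhibition. To establish transactivation itself, as opposed to permissive basal activity, check whether PDGF raises EGF receptor phosphorylation.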